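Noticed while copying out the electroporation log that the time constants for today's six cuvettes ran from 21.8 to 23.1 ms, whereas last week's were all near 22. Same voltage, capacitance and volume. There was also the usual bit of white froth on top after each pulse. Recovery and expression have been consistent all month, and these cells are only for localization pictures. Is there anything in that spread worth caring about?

No, that spread is normal. It's only about 3% either side of the midpoint, which small differences in volume, temperature, residual medium or the cuvettes themselves easily produce. The white froth is also expected, and comes from electrolysis bubbles mixed with protein and cell debris.

With recovery and expression steady, use all six for your pictures. I'd only check the buffer and settings if the time constant shifted by something like 20%, a cuvette arced, or survival dropped.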